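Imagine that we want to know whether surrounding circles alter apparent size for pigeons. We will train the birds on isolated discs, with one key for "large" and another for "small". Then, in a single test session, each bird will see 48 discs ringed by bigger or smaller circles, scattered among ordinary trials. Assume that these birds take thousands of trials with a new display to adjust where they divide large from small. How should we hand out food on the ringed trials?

Most people would reward either answer on those trials and keep scoring the plain discs normally. Before agreeing, let us recall when that gets you into trouble.

Give a simulated learner a separate decision criterion for each context, train it at length, and rewards that conflict with its perception pull those criteria against the illusion. Paying for ambiguous trials always, never or at random leaves a reduced measured bias. Monkeys can show a decline over weeks or months, most likely for that same reason. In a long experiment, you would therefore follow the bias across sessions and, if it sank, try placing the reward boundary at a running estimate of the perceptual bias.

Now count our trials. Each pigeon meets the rings 48 times, and it needs thousands of encounters to move a criterion. The test is over long before the food can teach any appreciable compensation.

So the first instinct is right. Reward either key on ringed trials, fit the usual psychometric curves, and report their shifts from the plain discs as the illusion.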